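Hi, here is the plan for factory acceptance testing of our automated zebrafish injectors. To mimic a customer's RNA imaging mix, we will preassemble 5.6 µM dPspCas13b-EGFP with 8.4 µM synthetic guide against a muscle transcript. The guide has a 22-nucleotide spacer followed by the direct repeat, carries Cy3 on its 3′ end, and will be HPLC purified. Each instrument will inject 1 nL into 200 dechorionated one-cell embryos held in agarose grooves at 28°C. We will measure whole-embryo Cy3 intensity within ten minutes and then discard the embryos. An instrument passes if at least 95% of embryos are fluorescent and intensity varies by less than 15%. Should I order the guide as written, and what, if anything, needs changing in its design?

My first thought is whether the guide is the right way round. PspCas13b uses a spacer followed by a 3′ direct repeat, so it is. A 22-nucleotide spacer is shorter than the natural one, but this test never asks the complex to find or cut its target.

The label gives me more pause. Cy3 sits at the repeat end, where it might disturb protein binding, and Cas13b's guide-processing activity can survive the mutations that disable target cleavage. There is therefore some risk that the dye gets trimmed off, which could matter to a customer imaging a transcript. Here, though, I am counting Cy3 across the whole embryo, and the dye fluoresces whether it is on bound guide, free guide or a fragment. Indeed, at least (8.4 − 5.6)/8.4, or a third, of the guide is unbound by design. Degradation or an absent muscle transcript at the one-cell stage is harmless for the same reason.

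Could cleavage still change the brightness? Cy3 is sensitive to its surroundings, so it might somewhat. But embryos receiving the same mix and read within ten minutes should be affected similarly, and a shared change in brightness cancels out of the relative variation. That is also little time for dye to leave an embryo.

Next I wonder whether there is enough signal. The dose is 8.4 µM × 1 nL, or 8.4 femtomoles. Assuming an embryo volume of about 200 nL, that averages 8.4/200 femtomoles per nanoliter, or 42 nM, with more near the injection site. I would expect an ordinary fluorescence microscope to detect that, though the margin over yolk background depends on your optics and is not something a different guide sequence would improve. EGFP is separable with standard Cy3 filters, and HPLC purification deals with leftover free dye.

Finally, protective modifications would buy hours of stability for embryos that are discarded within minutes, while making the mix less like your customer's.

I would order the guide as written and change nothing. I am confident that its design is adequate for reporting injection success and consistency.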